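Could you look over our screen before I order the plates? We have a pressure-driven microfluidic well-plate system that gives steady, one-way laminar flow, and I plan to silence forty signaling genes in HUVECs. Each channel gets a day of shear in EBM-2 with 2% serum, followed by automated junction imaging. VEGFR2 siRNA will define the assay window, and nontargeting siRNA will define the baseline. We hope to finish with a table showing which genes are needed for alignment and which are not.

Add an M199 arm before you screen anything. In your planned medium, VEGFR2-depleted HUVECs are likely to align and elongate as well as controls, leaving you no assay window. Genes that work with VEGFR2 might be missed too. In M199, its depletion suppresses both responses whether or not growth supplements are present. Checking phospho-VEGFR2 would give false reassurance, since flow raises it in EBM-2 anyway.

Start with a pilot plate of nontargeting, VEGFR2 and Tie-2 siRNAs. Make Tie-2 your positive control, because it is required in both media. Coat with fibronectin, load 100,000 cells/cm² and allow 48 hours in EGM-2.

Four hours ahead of shear, exchange into M199 or EBM-2, both containing 2% serum and antibiotics. Use the same donor across arms and perfuse at 15 dyn/cm² for about 24 hours. Have the software flag gaps, as Tie-2-depleted cells can lift slightly in lean M199. A richer option for detecting VEGFR2 dependence is M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin at 12 dyn/cm², although that cannot replace the matched arm.

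Segment VE-cadherin in at least five fields, collecting more than 500 cells per channel. From fitted ellipses, export mean long-axis/short-axis ratio and separate parallel and perpendicular fractions for each channel. Repeat the pilot independently, fit a model with medium, siRNA and their interaction, and size the screen from those effects. This also checks the medium effect on your instrument, which matters because support for it is still narrow.

In the screen itself, list a gene as unnecessary only after testing it in both bases. Retest hits that might shift shear sensitivity at 5, 15 and 30 dyn/cm². Extra Tie-2 activity, for instance, helps parallel alignment at low shear but hinders it at 15, so a hit could reflect too much signaling.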